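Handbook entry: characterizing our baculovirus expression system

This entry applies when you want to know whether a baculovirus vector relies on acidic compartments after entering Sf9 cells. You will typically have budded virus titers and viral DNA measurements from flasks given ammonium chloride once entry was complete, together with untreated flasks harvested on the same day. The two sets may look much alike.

The customary test leaves the inhibitor on until harvest, wrongly assuming that this challenges every intervening stage. Normal output can conceal strong sensitivity to a dose first delivered during rapid multiplication. Support for this comes from an unrelated virus, so check it here as follows.

1. Chart DNA and titer through one synchronized cycle, because borrowed timings may miss your exponential phase.
2. Dose a fresh flask at each stage: after entry, before the increase, partway through, at its finish and after leveling off. This step matters most, since the starting time can decide the outcome. Keep intervals short, as sensitivity may be brief.
3. Handle controls identically and use one harvest time, so that handling cannot mimic inhibition.
4. Plot log10(treated/control) against dosing time to reveal any vulnerable period.
5. Measure vesicle pH, because weak bases work less well in acidic insect medium. Repeat with bafilomycin, because ammonium chloride has other effects.
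6. Record "acidification not required" only when neutralization succeeded and no flask showed inhibition, since anything less leaves the question open.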